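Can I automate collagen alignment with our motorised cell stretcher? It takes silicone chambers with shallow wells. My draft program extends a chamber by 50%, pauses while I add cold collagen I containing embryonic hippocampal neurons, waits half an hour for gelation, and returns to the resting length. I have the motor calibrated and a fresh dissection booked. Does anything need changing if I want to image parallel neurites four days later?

Move the return step to about five minutes after loading, at room temperature, and then finish gelation at 37 °C. Whether a motor or a hand releases it, that much strain on set collagen can kill most neurons within three days, even rounded ones that stain live at two hours. The same movement made as fibrils first appear aligns them and preserves survival, so change the timing before the amplitude. Find that moment for your chamber by imaging labelled collagen, and confirm survival on day 3 against an unstretched chamber.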